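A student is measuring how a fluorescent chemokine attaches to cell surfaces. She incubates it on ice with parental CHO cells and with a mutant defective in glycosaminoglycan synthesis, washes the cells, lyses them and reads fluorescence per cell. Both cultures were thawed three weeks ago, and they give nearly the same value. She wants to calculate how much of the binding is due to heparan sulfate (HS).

Stain both cultures with the anti-HS antibody 10E4 at the assay passage, and examine them by flow cytometry before subtracting anything. The reason lies in how a lysate averages cells.

Let an HS-negative cell bind B, and a parental cell bind B + G. If a fraction f of the mutant culture binds like the parent, its mean is

M = (1 − f)B + f(B + G) = B + fG.

The measured difference is therefore (B + G) − M = (1 − f)G.

At f = 0.9, only a tenth of G survives. Lysates cannot distinguish small G from large f, and replicates share the same f. Positive cells can overrun even a young stock within weeks. How often is unknown, so measure f as the fraction of live cells staining above a secondary-only control.

If the culture is mixed, plate 0.5–1 cell per well, confirm single colonies and stain about twenty. Measure chemokine binding to a negative clone and a positive sibling on ice by flow cytometry. Subtract each clone's unstained median. Positive minus negative then estimates G.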